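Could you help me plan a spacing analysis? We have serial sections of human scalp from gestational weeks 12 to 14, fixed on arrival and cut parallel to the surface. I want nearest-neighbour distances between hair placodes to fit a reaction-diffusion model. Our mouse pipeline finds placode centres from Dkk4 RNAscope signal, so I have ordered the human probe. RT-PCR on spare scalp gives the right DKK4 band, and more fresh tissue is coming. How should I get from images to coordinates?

Take your coordinates from EDAR, and expect the DKK4 channel to be empty. Although mouse placodes are rich in Dkk4, the human transcript is essentially undetectable in sections of uncultured fetal skin, even where other WNT targets are expressed. Your pipeline would miss real placodes or calculate distances between background specks. The band offers no reassurance, because endpoint PCR amplifies transcripts far too scarce to map.

1. Before using the series, inspect raw counts and positive cell fractions in human fetal skin sequencing data. Score candidates as average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis), and pilot those above 1.5. FGF20 and SHH are good companions to EDAR, whereas KRT17 is not enriched in human placodes.
2. Measure spacing only in the scalp fixed on arrival, since culture changes expression. Scalp placodes appear around week 12, so your youngest samples may have few.
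3. Stain EDAR and DKK4 together. EDAR both locates the placodes and shows that their RNA survived.
4. Test the DKK4 probe on the incoming tissue. Keep pieces on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, adding either vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2.
5. Run embryonic mouse skin, native scalp, vehicle explants and stimulated explants together, with species-matched probes. Expect strong, undetectable, weak and clearly increased signal, respectively.
6. If stimulated explants stain and native EDAR-positive placodes do not, report DKK4 as below detection. If both are blank, troubleshoot the probe and stimulation first.
7. Align the sections, segment the EDAR foci, merge those belonging to one placode and calculate distances between centroids.

Do not assume that DKK4 is your model's inhibitor. Equally, a blank cannot exclude trace expression, a brief pulse or a function. The human evidence is limited, so keep the channel as your own check.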